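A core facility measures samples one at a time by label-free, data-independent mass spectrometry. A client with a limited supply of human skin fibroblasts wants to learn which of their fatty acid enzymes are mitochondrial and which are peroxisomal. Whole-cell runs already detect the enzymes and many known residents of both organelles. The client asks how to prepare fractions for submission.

**1. Which preparation should the facility suggest?**

It should suggest differential centrifugation. Homogenise gently in detergent-free isotonic sucrose, clear at 200 × g, then take nine pellets at forces climbing to about 120,000 × g, plus the supernatant. Correct the intensities for the share of each fraction injected, and rescale each protein to total one.

**2. Why not default to an equilibrium gradient?**

Separation happens in the centrifuge, whatever the detector. An 8–18% iodixanol gradient uses several times more cells and may leave these organelles close together. Pelleting also depends on diameter squared, which is probably why even impure pellets can yield clearly different profiles. Denser gradients do separate prefractionated mouse liver well, with peroxisomes banding denser.

**3. What must a pilot establish?**

Laboratories report mixed outcomes, so it must show that fibroblast markers separate. Divide the average between-set Euclidean distance by each average within-set distance, and pool classes scoring near one. Expect most difficulty with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion, and include endosomal markers, which can track peroxisomes.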